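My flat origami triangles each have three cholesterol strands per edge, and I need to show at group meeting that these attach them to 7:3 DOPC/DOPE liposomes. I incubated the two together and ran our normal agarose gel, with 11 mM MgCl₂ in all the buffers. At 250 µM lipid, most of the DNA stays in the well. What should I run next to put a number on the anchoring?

Most people would first add NaCl to suppress nonspecific sticking. However, that sodium dissipates after loading, and your gel's magnesium could again bridge triangles to liposomes regardless of cholesterol.

Instead, repeat the experiment with no magnesium anywhere. Spin-wash the triangles into 500 mM NaCl with 50 mM HEPES, pH 7.6, letting sodium stabilize them, and make matching liposomes. Use unsupplemented 0.5× TAE for the gel and tank, and keep both ice-cold.

This has not worked uniformly elsewhere. Before quantifying band loss, inspect the triangles microscopically and make sure unmodified ones show no shift at maximum lipid.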